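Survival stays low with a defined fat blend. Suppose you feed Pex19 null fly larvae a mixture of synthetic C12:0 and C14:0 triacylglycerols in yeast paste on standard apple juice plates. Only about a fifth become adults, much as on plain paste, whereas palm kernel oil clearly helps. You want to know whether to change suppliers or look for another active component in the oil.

Check the agar recipe first. Nipagin, also listed as methylparaben or Tegosept, prevents these synthetic fats from improving survival in this mutant. Palm kernel oil rescues despite it, so a successful oil control does not clear the medium.

To correct the assay, follow these steps.

1. Pour fresh plates of 25% apple juice, 2.5% sucrose and 2% agar with no nipagin. This is the change that uncovers the rescue.
2. Stir the fat into new paste (42 g yeast, 10 ml tap water), starting at 5%.
3. Run plain paste and the natural oil alongside it on the same agar. Offer each diet to healthy larvae too, so that harm from the preparation shows up.
4. Allow five plates per condition, with 25 first instars on each, and record any microbial growth.
5. Compare adult survival with that of the unsupplemented mutants, using plates as replicates.

Purity, dose and uptake become the suspects only if failure persists. Keep your current fats for this repeat, and state the medium when reporting the outcome.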